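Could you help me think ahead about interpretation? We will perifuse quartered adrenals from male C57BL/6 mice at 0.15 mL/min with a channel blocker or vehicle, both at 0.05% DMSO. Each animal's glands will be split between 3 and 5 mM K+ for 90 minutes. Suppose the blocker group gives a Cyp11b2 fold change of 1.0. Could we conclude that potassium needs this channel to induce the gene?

Most readers would ask about the solvent, but matching DMSO across groups takes care of that. My concern is that you would be treating an unchanged reading as proof that something was prevented. That inference holds only if the same material would otherwise have changed. A response familiar from whole animals may be missing in tissue removed from a particular subset of them, and then any treatment at all looks like a perfect block.

Your subset is males, and the change you are counting on is potassium induction. Although male mice raise aldosterone when fed extra potassium, their adrenal fragments show no detectable Cyp11b2 rise with your stimulus. Nobody knows why, and the evidence is too thin to exclude a response under other conditions. Still, you should expect about 1.0 with vehicle too. Looking at the blocker group alone, you would credit the channel without grounds. Comparing the two flat groups, you might dismiss it with no better reason.

To get an interpretable answer, do this in females, where going from 3 to 5 mM K+ for 90 minutes roughly doubles the transcript. Start with about six eight-week-olds per treatment, fed a potassium-deficient diet overnight, a step that belongs to the working method but has not been shown to be essential. Confirm that vehicle gives a shift of about one cycle, and include 10 nM tacrolimus to show what full inhibition should look like. Then base your claim on the difference in ΔΔCt between blocker-treated and vehicle-treated females.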